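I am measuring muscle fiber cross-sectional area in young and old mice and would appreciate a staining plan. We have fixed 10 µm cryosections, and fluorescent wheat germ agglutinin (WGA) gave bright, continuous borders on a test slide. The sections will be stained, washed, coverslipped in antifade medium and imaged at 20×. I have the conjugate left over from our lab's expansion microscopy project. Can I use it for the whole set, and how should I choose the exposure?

The usual approach is to stain with fluorescent WGA and trust a bright test section, and its flaw appears when the sample is then anchored, digested and expanded. WGA has few lysines for Acryloyl-X to attach to, so much of it can wash out of the gel. That calls for biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled dye, although findings differ among labs and anyone expanding should check retention themselves.

Your sections go straight under a coverslip. Nothing depends on attachment to a gel, so use the conjugate you have.

Stain all slides with the concentration and time that worked on your test, processing young and old muscle together. Wash and mount them identically. Choose an exposure that shows continuous borders without saturating the brightest section, and keep it fixed. Look at an unstained section from each age group to judge autofluorescence. Then segment the fibers, exclude folded, torn or oblique regions, inspect some outlines by eye, and summarize area for each mouse. Your test slide is a fair guide to the final signal.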